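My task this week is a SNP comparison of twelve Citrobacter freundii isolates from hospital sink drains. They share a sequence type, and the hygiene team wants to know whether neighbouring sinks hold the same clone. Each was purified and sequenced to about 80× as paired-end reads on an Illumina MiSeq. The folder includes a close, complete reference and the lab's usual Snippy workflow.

I would want a second source of candidate sites if these were nanopore reads going through Clair3, whose `--haploid_precise` option can discard true SNPs mislabelled as heterozygous. These are MiSeq reads, however, and Snippy calls variants with FreeBayes, so that Clair3 step never occurs.

I will run Snippy with our normal filters, mask repeats that short reads cannot place, and build the core alignment. After checking coverage and removing recombination if needed, I will calculate the distances and tree and report which sinks share closely related isolates.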